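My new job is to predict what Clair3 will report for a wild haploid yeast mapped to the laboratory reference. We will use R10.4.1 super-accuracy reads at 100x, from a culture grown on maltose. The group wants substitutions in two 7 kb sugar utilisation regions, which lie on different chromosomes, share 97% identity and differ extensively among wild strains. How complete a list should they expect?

Nanopore error is the obvious worry, but this chemistry and depth make random miscalls a minor threat to SNP detection.

I'm more interested in having two similar destinations, each an imperfect match for its own reads. Sorting by similarity can then mix material from both, until a real difference looks too weak to believe. If these regions trade reads, Clair3's list will be too short, and we could call a changed gene conserved. That can happen in bacteria. In yeast it is only my suspicion.

I'll tell the group to expect a possibly incomplete list, since ordinary depth and absent calls cannot prove identity in a variant-dense repeat. To settle it, I'll look for mixed bases above single-copy noise, particularly alleles matching the other region. I'll also try Medaka with the matching basecaller model, although its advantage rests on slight bacterial evidence. Then I'll count reads reaching well into chromosome-specific flanks and build each consensus from those, which should remove any mixtures. A region without that support gets reported as unresolved.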